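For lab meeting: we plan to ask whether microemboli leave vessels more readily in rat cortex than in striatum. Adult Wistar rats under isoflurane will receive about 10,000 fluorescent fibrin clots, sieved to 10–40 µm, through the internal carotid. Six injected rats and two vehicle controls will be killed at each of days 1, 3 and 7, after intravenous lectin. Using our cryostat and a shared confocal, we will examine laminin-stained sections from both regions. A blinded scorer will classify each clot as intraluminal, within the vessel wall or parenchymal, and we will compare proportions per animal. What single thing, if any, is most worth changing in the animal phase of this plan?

We want a difference between cortex and striatum to reflect escape through the vessel wall, so let's ask what else could move these proportions. Carotid flow will deliver unequal numbers to the two regions, but proportions within each animal largely absorb that, and isoflurane and surgery are shared. Lectin may fail to reach a plugged segment, making a trapped clot look extravascular, but laminin outlines the vessel whether or not it is perfused. Laminin can deteriorate within infarcts, although we can recognise those areas in the sections.

The denominator is harder, because we only score clots that are still there. Fibrin is broken down by plasmin, and small clots can shrink, fragment and wash onward within hours to days. Suppose 100 lodge in each region and ten escape in each. If ten remain inside cortical vessels and forty inside striatal vessels, we score 50% against 20%, with identical extravasation. Unequal clearance is plausible here, since the cortex has pial collaterals while the striatum depends on end arteries, so the flow bringing plasminogen to an occlusion differs. Neither blinding nor vehicle controls can reveal clots that have vanished, and by day 1 much of the loss may already have happened.

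We could add a group killed just after injection. That would give us starting counts, but in different animals with variable delivery, and it would leave lysis competing with escape. A particle that cannot dissolve removes that competition, and mixing it with the clots lets us keep the biologically relevant material in the same brain.

The main risk is therefore that regional clot clearance masquerades as regional extravasation. We should replace about half the clots with non-degradable fluorescent microspheres of a second colour and similar size, keeping the total near 10,000. We would compare regions within sphere size classes, and treat a difference seen only with fibrin as possibly due to clearance.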